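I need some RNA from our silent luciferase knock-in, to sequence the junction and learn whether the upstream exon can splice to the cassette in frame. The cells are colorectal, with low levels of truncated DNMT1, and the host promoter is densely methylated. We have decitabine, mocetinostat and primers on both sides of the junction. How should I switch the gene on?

Your line has one alteration that may disable several functions, which matters whenever a response is attributed to just one of them. Scarce, truncated DNMT1 probably recruits repressors poorly even while it maintains methylation. Class I HDAC or EZH2 inhibitors alone can therefore raise such a reporter tenfold or more, and someone could wrongly infer demethylation.

That error needs a claim about why the gene came on, and you are making none. Mocetinostat may well act without demethylating your promoter, but a correctly joined transcript answers your question whichever route produced it.

Just use the strongest inducer, as usual. Treat with decitabine for three days, extract and DNase-treat the RNA, and reverse-transcribe it. Then amplify across the junction and sequence the product.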